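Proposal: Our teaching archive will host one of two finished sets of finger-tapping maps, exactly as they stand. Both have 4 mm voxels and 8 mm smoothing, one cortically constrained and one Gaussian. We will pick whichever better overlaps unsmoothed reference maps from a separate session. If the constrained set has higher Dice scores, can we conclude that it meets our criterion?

Review: A circular reference is the obvious worry, but yours comes from a separate session.

More subtly, the candidates differ in a second quantity that feeds the score. Such a difference misleads when the score is used to explain why one candidate won. Here, cutting connections at the cortical surface leaves fewer voxels to average at equal width, so a reference that favours light smoothing can reward the constrained method for doing less.

That may well happen, but you are choosing between fixed products, and the closer set is closer whatever the reason. Compute Dice for both in each participant, examine the paired differences, and host the constrained set if it leads consistently. This decision needs no additional smoothing controls.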